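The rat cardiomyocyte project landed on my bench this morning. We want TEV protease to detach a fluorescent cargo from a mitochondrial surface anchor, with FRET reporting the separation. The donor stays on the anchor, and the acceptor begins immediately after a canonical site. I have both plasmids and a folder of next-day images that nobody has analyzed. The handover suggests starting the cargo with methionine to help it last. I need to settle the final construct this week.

Before worrying about the cargo's lifetime, I need to know whether it comes off. The folded acceptor probably hinders access to the site, and a night of co-expression could leave most of it attached.

I'll start with the folder. After removing bleed-through and direct acceptor excitation, I'll calculate efficiency E cell by cell, then R = E(with protease)/E(without protease). Cleavage is about 1 − R. Full release should take R close to zero, so I won't dismiss a sizable remainder as background.

Next comes a protease plasmid series. A broad spread among cells, with R still sliding at the top dose, would tell me that cutting is too slow to finish. That is when changing P1′, the residue following the cut, hurts. Assuming first-order kinetics, the new residual is R^f, where f is the relative rate. For methionine I'll pencil in 0.1. If half were cut with glycine, less than a tenth would be cut with methionine. Tolerance in a tube with excess enzyme doesn't protect me from that.

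So the construct to order keeps glycine and gains a charged spacer, about ten residues built around FLAG, ahead of the acceptor. I expect this to make the biggest difference, perhaps giving nearly total release with much less protease. I'll run it beside the original at one dose below saturation, where differences remain visible.

Then I can address lifetime through the calibrated whole-cell donor-to-acceptor ratio. If it climbs, I'll suspect cargo degradation and try a proteasome inhibitor, since that route is only tentatively supported. The spacer may well keep the ratio steady by itself.

I'll sign off when modest protease gives R near zero, little scatter and a ratio near one. My expectations come from sparse HeLa evidence that doesn't separate spacer charge from length or cover methionine with a spacer, so the cardiomyocytes need their own test.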